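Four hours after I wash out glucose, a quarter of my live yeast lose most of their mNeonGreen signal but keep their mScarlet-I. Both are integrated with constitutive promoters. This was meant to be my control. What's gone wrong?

My best bet is that your constructs are fine and you're seeing cytosolic acidification. Without glucose, yeast struggle to pump protons out, and a subset can fall to around pH 5 while the rest stay closer to normal. Although their commonly quoted pKa values are similar, in yeast mNeonGreen's is about 5.4 and mScarlet-I's nearer 4, so those cells lose green and keep red without any change in expression.

The quickest test is to add back 2% glucose and follow the signal for ten minutes, with cycloheximide at 100 µg/mL to block new synthesis. Rapid recovery means the protein was there all along. To confirm, put another aliquot in pH 7.5 buffer with 2 mM 2,4-dinitrophenol, which should restore green even in cells that can't restart their pumps.

If only the buffer treatment works, that quarter may be dying. Cells can acidify while still excluding a viability dye, so sort and plate dim and bright cells to compare survival. Washing gently in warm medium, rather than water, may help.

If neither works, consider selective degradation, especially if mNeonGreen is fused to another protein or carries a degron. Look for vacuolar signal under the microscope, check a western blot, and switch to unfused protein if needed. Promoter shutdown alone wouldn't remove a stable protein from nondividing cells in four hours.

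For the next run, put mScarlet-I behind your responsive promoter, revalidate it with a known stimulus, and divide by forward scatter (FSC-H) in unbudded singlets. Check that constitutive red tracks FSC-H and that red/FSC-H stays a single peak after the shift. Simply swapping the colors in your ratio would make acidic cells read falsely high.

To keep your current strains, try starving cells in medium buffered to pH 7 with 50 to 100 mM potassium phosphate, and buffer the fed control to match. Acidification is part of the starvation response, however, so if that biology matters, keep your medium and equalize pH only at readout. For live imaging, mTurquoise2 is much more acid-tolerant than mNeonGreen. Avoid gating out the dim cells meanwhile, since you'd probably be discarding the most stressed ones.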